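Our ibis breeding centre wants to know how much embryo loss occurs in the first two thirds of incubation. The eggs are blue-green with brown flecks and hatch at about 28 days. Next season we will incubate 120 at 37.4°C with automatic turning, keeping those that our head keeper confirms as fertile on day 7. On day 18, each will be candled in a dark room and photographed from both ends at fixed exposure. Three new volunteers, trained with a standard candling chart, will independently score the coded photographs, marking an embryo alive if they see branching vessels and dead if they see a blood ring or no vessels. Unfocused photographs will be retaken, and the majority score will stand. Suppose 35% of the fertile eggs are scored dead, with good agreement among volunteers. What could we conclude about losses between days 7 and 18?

Your head keeper's check means that infertile eggs should contribute very little to that 35%. Incubation at 37.4°C with turning gives no obvious reason for heavy losses, and coding and retaking the photographs deal with expectation and blur. What remains is whether a living embryo will reliably show branching vessels in your pictures, because your rule counts it as dead whenever it does not.

Candling charts usually show pale poultry eggs, with the clearest vessels early in development. Your shells are blue-green, so they absorb some of the red light that makes an egg glow, and their flecks break up fine detail. By day 18 of 28, a healthy embryo also blocks much of the light itself. Vessels may show only in a narrow band beside the air cell. Photographing both ends helps, but a fixed exposure can leave that band black in a darker egg, however sharp the focus. Success on day 7 is limited reassurance, since the contents were then much clearer and a skilled person was judging them.

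Would agreement among the volunteers protect you? All three see the same photograph and follow the same rule, so all three will call an unreadable living egg dead. If true losses were 10%, and vessels were hidden in just over a quarter of the survivors, you would score about 35% dead. You would get the same figure from perfect visibility and a serious incubation problem. Some recently dead embryos could also pass as alive, though I expect that error to be smaller.

You could therefore conclude only that 35% showed a blood ring or no visible vessels. I think that probably overstates the losses, but I cannot say by how much, and I would not change your incubation on its strength. Keep incubating the eggs scored dead, unless they are leaking or smell rotten, and match each score to its outcome. Every chick that hatches from that group was certainly alive on day 18.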